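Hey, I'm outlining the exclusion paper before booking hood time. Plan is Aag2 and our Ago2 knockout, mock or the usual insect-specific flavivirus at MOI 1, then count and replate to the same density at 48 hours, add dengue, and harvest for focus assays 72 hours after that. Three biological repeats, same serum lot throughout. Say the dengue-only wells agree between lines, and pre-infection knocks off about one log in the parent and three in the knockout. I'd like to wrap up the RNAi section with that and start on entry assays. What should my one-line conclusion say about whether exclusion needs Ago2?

At face value, exclusion that survives the knockout does not need Ago2. Matching dengue-only titers make a baseline difference in permissiveness unlikely, and one serum lot removes a source of drift. Aag2 cells commonly carry persistent viruses, but any effect of those alone should also appear in the dengue-only comparison.

That comparison cannot show what the first virus does to the knockout. An insect-specific flavivirus is used as a harmless competitor, yet its harmlessness may depend on RNAi keeping it in check. Without Ago2 it could replicate further and arrest or kill the cells. Several such viruses are cytopathic in C6/36 cells, which have defective antiviral RNAi, so this is a realistic risk.

Replating at 48 hours equalizes numbers only at that moment. It also makes infected cells survive detachment and reattach, and the harvest comes five days after the first infection. Pre-infected knockout wells could deteriorate throughout the period when dengue is being produced. A focus assay would register that as exclusion. The three logs could therefore reflect stronger competition, or cell damage concealing the loss of an Ago2-dependent mechanism that accounts for the parent's one log. Three repeats would reproduce either outcome.

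The useful addition is a parallel set of mock and insect-specific-virus-only wells for both lines, replated identically and scored for viable attached cells and metabolic activity at the dengue harvest time. If the infected knockout stays as healthy as the parent, the conclusion that exclusion does not require Ago2 is well supported. If it declines, the comparison needs an earlier window before the section can close.

Until then, the defensible line is: "Pre-infection reduced dengue yield in both lines, but whether exclusion requires Ago2 remains unresolved because virus-induced damage could explain the reduction in the knockout."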